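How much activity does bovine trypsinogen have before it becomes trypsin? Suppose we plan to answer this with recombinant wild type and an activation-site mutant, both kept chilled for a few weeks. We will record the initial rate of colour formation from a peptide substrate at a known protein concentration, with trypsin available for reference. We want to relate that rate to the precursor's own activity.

Let C be total protein concentration, f the activated fraction, and z and a the specific activities of zymogen and enzyme. Their contributions add, so the blank-corrected rate v satisfies

v/C = (1 − f)z + fa = z + f(a − z).

Since a exceeds z, v/C equals z only when f is zero. If a were a thousand times z, activating one molecule per thousand would roughly double the signal.

Next, f can grow in storage. Refolded human single-chain urokinase gains about tenfold in activity in a month at 4 °C without inhibitor. Readings from its plasmin-resistant K158E mutant rise slightly too, although that is not established for comparable trypsinogen mutants.

We therefore want inhibition during storage and none during measurement. The urokinase routine is worth trying on both proteins: store in 10 mM benzamidine, remove it by size exclusion, and assay without delay. Check it with several independent, blank-corrected runs on one batch, fresh and stored, at equal C without inhibitor, normalised to trypsin. Growth beyond the scatter reveals inflation by storage.

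A steady reading still allows f to exceed zero, so report z ≤ v/C.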